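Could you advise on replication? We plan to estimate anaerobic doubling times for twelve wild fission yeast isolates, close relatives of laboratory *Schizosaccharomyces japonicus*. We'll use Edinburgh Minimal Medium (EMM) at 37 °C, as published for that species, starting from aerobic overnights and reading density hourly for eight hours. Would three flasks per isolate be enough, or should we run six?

All your flasks would share one assumption, that a medium which works for another group will sustain growth for you. Replication reduces scatter, but leaves a shared error untouched. A short run can also conceal that error, because cells arrive with supplies. Yours will carry sterols and unsaturated fatty acids made in air, so six flasks could give a very precise doubling time for growth that is about to stop.

*S. japonicus* itself grows anaerobically without added sterols, and can match its aerobic pace fairly closely in EMM at 37 °C. However, experience with EMM varies among laboratories, and no one knows why. Whether your isolates are affected needs testing.

Spend the first flasks on the laboratory strain and two isolates, in EMM and yeast extract with supplements (YES), both aerobically and anaerobically. Start each anaerobic flask from a preculture taken to the end of exponential phase in the same oxygen-purged medium. Include *S. pombe*, which should stop growing if oxygen is excluded. Move to YES if failure is confined to anaerobic EMM. Then repeat with independent precultures, and let their spread decide between three and six.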